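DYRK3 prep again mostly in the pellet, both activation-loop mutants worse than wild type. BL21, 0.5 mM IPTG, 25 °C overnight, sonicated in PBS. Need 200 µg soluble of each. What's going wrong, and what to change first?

Most likely the kinase is misfolding during expression, so first drop to 16 to 18 °C and 0.1 mM IPTG. DYRKs autophosphorylate their activation-loop tyrosine as they fold, which helps stabilise the mature domain, so worse behaviour from the mutants is plausible. I would change the lysis buffer in the same run, since that costs nothing.

1. Expression is probably too fast. Grow to an OD600 of about 0.6, cool the culture before inducing, and leave it for 16 to 20 hours. Use Rosetta or another rare-codon strain if the gene is not optimised.
2. PBS and sonication may be losing folded protein. Try 50 mM HEPES pH 7.5, 500 mM NaCl, 5 to 10% glycerol, 0.5 mM TCEP and protease inhibitors, with lysozyme and nuclease. Sonicate in short pulses on ice.
3. The construct may be the limit. If it is full length, the disordered N terminus encourages aggregation. Trim it if your experiment allows, but keep the NAPA region and DH box ahead of the kinase domain, which support maturation. A cleavable His-MBP or His-SUMO tag is worth adding.

To tell these apart, grow 50 mL of wild type and one mutant at both temperatures, split each pellet between the two buffers, and compare total, soluble and bead-bound fractions. Improvement with cooling points to folding, and improvement with buffer points to extraction. If neither helps, reclone. Host proteins also sitting mostly in the pellet means lysis was incomplete.

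You only need 200 µg, so judge by what elutes. Even 0.1 mg per litre is enough from 3 to 4 litres. Check by size exclusion that it is not soluble aggregate, especially with MBP, and watch for GroEL at about 60 kDa.

If your mutants are phosphomimetics, check which tyrosine of the YxY motif you changed. In DYRK1A, aspartate or glutamate at the second (Tyr321) causes aggregation, while either is tolerated at the first (Tyr319) with expression at about 6 °C. DYRK3 may differ, but if your experiment allows, try the first position at small scale, leaving the second intact.

If the mutants still fail, try chaperone coexpression, then insect or mammalian cells, before refolding. Prepare wild type the same way, and compare melting curves so that poor folding is not mistaken for a catalytic defect.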